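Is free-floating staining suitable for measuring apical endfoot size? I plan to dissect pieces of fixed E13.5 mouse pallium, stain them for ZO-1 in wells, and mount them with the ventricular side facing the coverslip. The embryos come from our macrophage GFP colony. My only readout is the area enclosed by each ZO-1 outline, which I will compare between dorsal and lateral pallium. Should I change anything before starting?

Your preparation suits that measurement.

Floating bare pallium does cause trouble when the aim is to count or locate macrophages on the ventricular surface. At E13.5, it leaves some regions almost devoid of them, probably because handling detaches them. Slide-mounted cryosections also undercount those cells. That kind of work calls for overnight fixation of whole embryos and 500 µm vibratome slices, cut in 1% agarose and re-embedded before staining.

You are measuring only ZO-1 outlines, which belong to the junctions of the neuroepithelium itself. Macrophage number and position never enter your calculation, whichever colony supplies the embryos. A flat piece also gives you the face-on view that area measurements need.

1. Fix all specimens under the same conditions, so that any shrinkage is comparable.
2. Dissect dorsal and lateral pieces at matched rostrocaudal levels. Hold them by the edges and cut a notch to record orientation.
3. Permeabilize and block them, then incubate with anti-ZO-1 overnight at 4°C. A dilution of 1:500 is a reasonable start.
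4. Wash, apply the secondary antibody at about 1:1000, and wash again.
5. Mount each piece with its ventricular face towards the coverslip, using a spacer to avoid squashing it.
6. Take shallow confocal stacks through the junctional layer, with enough resolution to separate the smallest outlines. Choose flat fields, since tilt makes projected areas too small.
7. Segment the outlines and inspect the result by eye. Exclude cells cut by the image border, as well as folds and tears.
8. Convert pixels to square micrometres, summarize each region within each embryo, and compare regions as paired measurements.

Treat the embryo as your replicate, because the many endfeet in one field are not independent samples. Go ahead with the free-floating pieces as you planned.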